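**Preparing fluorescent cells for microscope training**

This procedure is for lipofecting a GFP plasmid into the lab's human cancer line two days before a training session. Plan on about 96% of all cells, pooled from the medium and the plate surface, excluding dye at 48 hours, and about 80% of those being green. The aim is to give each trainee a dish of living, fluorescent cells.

1. Transfect by the standard protocol. The caspase inhibitor Q-VD-OPh is useful when lipofection causes heavy apoptosis, but here nearly every cell lives and most express GFP, leaving little to improve.
2. Keep including the medium in the routine viability count. Sensitive lines can lose over half their cells while the attached survivors look fine. Our figure already covers floating cells, so it hides no such loss.
3. Maintain the dishes in ordinary medium without inhibitor and hand them out at 48 hours, since they already meet the session's needs.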